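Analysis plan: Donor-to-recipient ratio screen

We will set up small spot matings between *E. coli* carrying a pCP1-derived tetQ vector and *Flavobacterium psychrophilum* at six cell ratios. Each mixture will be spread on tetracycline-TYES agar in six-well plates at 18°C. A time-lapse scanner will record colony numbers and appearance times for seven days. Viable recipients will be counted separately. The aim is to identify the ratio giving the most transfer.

The customary analysis ranks conditions by final colony count, but that could rank background growth. Plasmid-free recipients can form hundreds of colonies on tetracycline-TYES by days 6–7, and a scanner counts them like any others. An appearance-time cutoff is unreliable because real colonies of this slow grower can arise equally late.

We will therefore change the selection before screening. The tetQ coding sequence will be replaced with aac(6′)-aph(2″) under the same expression signals, and wells will contain 10 µg/mL gentamicin. We expect transconjugants at 3–4 days.

Because support for this selection is limited and our format differs, every ratio will have a plasmid-free donor control matched for cell numbers, agar batch and imaging time. Counts and picks will be taken while that control remains empty. Pairs with similar counts will be reported as uninformative.

Randomly chosen colonies will be restreaked beside the parent and tested by plasmid extraction. Ratios will then be ranked by (colonies × fraction confirmed) / (fraction plated × total viable recipients).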